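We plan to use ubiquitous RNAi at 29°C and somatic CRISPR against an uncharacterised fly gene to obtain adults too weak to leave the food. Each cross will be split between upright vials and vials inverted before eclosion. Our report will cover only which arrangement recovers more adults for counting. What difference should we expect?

This resembles a design that can mislead, in which two methods are judged by a symptom with many possible causes. RNAi and somatic CRISPR can both immobilise flies whose germline null counterparts walk normally, probably through separate side effects. Anyone claiming that the gene is required would need a null and, if it were normal, a test of the reagents in that background.

For that mistake to matter, though, the conclusion must depend on why the flies are weak. Yours concerns only how to count them. Your reagents may well act through side effects, but each cross supplies the same genotypes to both arrangements.

Go ahead as planned. Wherever a cross yields immobile adults, expect higher counts from inverted vials, since fewer will vanish into the food. Invert before the first adults emerge, and compare arrangements within each cross.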